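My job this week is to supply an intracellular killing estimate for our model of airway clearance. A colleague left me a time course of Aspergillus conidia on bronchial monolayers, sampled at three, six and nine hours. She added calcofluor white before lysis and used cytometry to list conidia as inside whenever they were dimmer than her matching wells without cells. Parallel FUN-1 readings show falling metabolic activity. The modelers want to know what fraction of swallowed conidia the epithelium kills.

The requested fraction has swallowed conidia as its denominator, and I don't have that number yet. Conidia in epithelial coculture can bind little calcofluor while remaining on the surface. Her matching wells account for time but omit the cells' influence. Most of her "inside" column could be outside, especially early on, and rescaling against those same wells would preserve the error. The model would then credit intracellular killing for something happening outside cells.

I will rebuild the denominator first.

1. I will mark the whole inoculum before infection, using calcofluor purely to locate conidia. Serum affects staining, so it stays the same in every well.
2. At each sampling time I will fix the monolayers and trace their membranes with fluorescent wheat germ agglutinin, using 5 µg/mL for 30 minutes.
3. I will acquire confocal z-stacks covering the cells from top to bottom, since one focal plane also overcounts.
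4. In orthogonal sections, I will score a conidium as internal only when all of it is within the host boundary.
5. I will tally 100–200 cell-associated conidia per well, for three wells in each of three independent infections.
6. I will calculate 100 × internal / (internal + surface-bound). The modelers must not multiply this by the inoculum, because washing discards many conidia.

Macrophages should show about 70% uptake or better after an hour, which will confirm that I can recognize engulfment.

I can't borrow a correction factor, since this effect has been examined in very few systems. Her flow assay becomes usable only if it resolves separate populations, external conidia in coculture prove bright, and parallel stacks agree with it, including when uptake is still negligible.

The numerator also needs work. Epithelial cells can quiet conidia without engulfing them, and low FUN-1 activity proves neither entry nor death. I will send uptake values after imaging and explain that killing needs its own viability measurement.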